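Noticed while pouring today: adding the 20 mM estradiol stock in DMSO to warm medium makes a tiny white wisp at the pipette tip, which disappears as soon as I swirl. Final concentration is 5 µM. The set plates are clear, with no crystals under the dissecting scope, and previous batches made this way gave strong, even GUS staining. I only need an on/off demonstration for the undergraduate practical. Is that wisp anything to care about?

No, that wisp is harmless. Estradiol briefly precipitates where the concentrated stock meets water, then redissolves as you swirl and dilute it. Clear plates and strong, even staining from earlier batches are all the reassurance you need for an on/off practical, so carry on making them the same way.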